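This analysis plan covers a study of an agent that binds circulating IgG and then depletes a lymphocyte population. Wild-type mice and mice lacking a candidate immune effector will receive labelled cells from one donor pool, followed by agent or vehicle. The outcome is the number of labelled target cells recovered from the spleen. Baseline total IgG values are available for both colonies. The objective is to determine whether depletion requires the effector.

Both genotypes, including vehicle controls, will receive one batch of polyclonal IgG before transfer, alongside unsupplemented groups. Otherwise, a different antibody pool could form poorer complexes in knockouts and mimic effector dependence. Adjusting for total IgG cannot remove this bias, because subclasses differ in activity.

Within each genotype and IgG condition, depletion will equal 1 − (treated recovery / mean vehicle recovery). The primary estimate will be the supplemented genotype gap, with its confidence interval. Persistence will support a direct role, whereas closure will mean the effector is not required under these conditions.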